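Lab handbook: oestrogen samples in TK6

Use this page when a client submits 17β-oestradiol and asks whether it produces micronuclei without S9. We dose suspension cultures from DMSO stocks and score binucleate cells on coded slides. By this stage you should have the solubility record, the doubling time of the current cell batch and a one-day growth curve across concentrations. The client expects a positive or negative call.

1. Seed 100,000 cells/mL on Monday, so that cells are growing at Tuesday's dosing.
2. Start 4-, 23- and **48-hour exposures**, each with its own controls. The last matters most, because oestradiol can look negative after one day, even at cytotoxic concentrations with recovery. Arrested cells may need longer to reach mitosis while exposed.
3. Wash, then give every set 23 hours in 4.5 µg/mL cytochalasin B. This marks dividing cells but cannot replace time in oestradiol. The final harvest falls on Friday.
4. Hold density below one million cells/mL and log dilutions, because the longest controls can overgrow.
5. Count parallel cultures lacking cytochalasin B. Aim each top concentration at half the control's population doublings, since excessive toxicity can mislead.
6. Accept a significant, concentration-related rise beyond historical limits in any valid set, stating its duration. Sign off a negative only when all three are valid and negative.
7. Justify the nonstandard exposure in the report. Its supporting evidence is narrow, so compare the schedules across three independent runs.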